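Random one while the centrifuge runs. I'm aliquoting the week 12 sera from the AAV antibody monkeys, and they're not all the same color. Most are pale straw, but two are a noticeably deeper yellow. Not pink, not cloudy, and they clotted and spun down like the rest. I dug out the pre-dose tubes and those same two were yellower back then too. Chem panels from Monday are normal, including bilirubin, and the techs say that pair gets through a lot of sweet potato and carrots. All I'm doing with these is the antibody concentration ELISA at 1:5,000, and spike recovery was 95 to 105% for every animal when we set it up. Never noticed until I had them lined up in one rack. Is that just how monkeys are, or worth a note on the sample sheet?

That's just how monkeys are. Serum color varies between individuals, and carotenoids from all that sweet potato and carrot are a plausible reason for the deeper yellow. Those two looked the same before dosing and their bilirubin is normal, so nothing points to the vector or the liver.

It won't trouble your ELISA either. At 1:5,000 the pigment is negligible, and your spike recoveries already show that those animals' sera behave like the rest.

No note is needed, though "deeper yellow, same at pre-dose, bilirubin normal" would save the next person wondering. Carry on aliquoting.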